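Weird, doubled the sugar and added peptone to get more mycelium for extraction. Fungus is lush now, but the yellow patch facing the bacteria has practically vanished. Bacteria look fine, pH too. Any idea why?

The richer medium is almost certainly responsible. Dense mycelium can respond only faintly to nearby bacteria, possibly because each cell gets too little inducer. Plentiful sugar and readily used nitrogen also repress many fungal secondary metabolite pathways, and the two effects are hard to separate. The bacteria may also make less of their inducer on rich medium while looking perfectly healthy, or the patch may have depended on them depleting nutrients locally. Check the underside and a cut section first, in case thick mycelium is just hiding it.

To find which addition matters, run the original recipe, extra sugar only, peptone only and both, with three paired plates and a fungus-only control for each. My bet is on the peptone. Keep the rich plates an extra week, since colour arriving late would fit nutrients having to run down. If yellow appears on the original recipe as usual, you'll also know that both cultures still behave.

For extraction, I'd go back to the original medium and pour more plates, using long parallel streaks to lengthen the interaction zone. Cut out just the yellow strip, agar included, because the pigment may have diffused into it. Take the same strip from fungus-only plates for comparison.

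For stronger colour, try agar with no added carbon or nitrogen, feeding each organism from its own 15 mm inset plug of medium so the fungus spreads thinly. Check that yours grows out and doesn't yellow from starvation alone, and compare pigment per plate before switching.

If you do need more biomass, grow the fungus on sterile cellophane over rich agar, then move the sheet onto the original medium beside established bacteria. Try one plate first, as a thick mat may stay pale.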